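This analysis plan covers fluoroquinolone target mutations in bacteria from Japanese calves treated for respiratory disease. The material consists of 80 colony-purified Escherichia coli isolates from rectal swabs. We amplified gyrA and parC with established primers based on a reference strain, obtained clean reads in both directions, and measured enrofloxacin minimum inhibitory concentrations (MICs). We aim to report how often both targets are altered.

Amplicon reads arise from whichever gene copies the primers bind. They can mislead in Mycoplasma bovirhinis, where a divergent homolog, parC′, often holds the only Ser80 substitution and must be amplified separately. Our isolates are E. coli, which has a single, well-characterized chromosomal parC, so the two existing reactions suffice.

We will translate the reads, score GyrA positions 83 and 87 and ParC positions 80 and 84, and accept wild-type calls as read. We will report the proportion altered in both proteins with a confidence interval, and tabulate MICs by genotype.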